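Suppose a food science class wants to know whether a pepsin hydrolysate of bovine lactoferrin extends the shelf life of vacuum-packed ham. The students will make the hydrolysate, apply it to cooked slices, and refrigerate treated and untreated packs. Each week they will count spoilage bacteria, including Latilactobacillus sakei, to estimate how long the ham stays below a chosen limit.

**How do such counts usually arise?** They come from ham treated with hydrolysate whose digestion was stopped at 80 °C for 15 min.

**Why might that mislead?** In broth, heat-stopped hydrolysate is about twentyfold weaker than pH-stopped hydrolysate against at least one L. sakei strain. Ham needs its own check, but heating could hide a useful effect.

**What should the class do?** Stop digestion by gradually adding 1 M NaOH to pH 8.0. Compare this with a heated portion matched for pH, salt and volume, plus an enzyme and salt blank. Judge the ingredient's promise from the pH-stopped packs.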